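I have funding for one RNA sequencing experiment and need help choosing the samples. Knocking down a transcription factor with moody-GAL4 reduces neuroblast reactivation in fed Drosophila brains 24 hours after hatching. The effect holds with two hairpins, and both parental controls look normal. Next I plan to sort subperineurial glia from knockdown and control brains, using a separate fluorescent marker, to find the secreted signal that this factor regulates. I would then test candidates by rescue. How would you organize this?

Your choice of cells to sort depends on something the knockdown has not established. At this age, moody-GAL4 reaches most subperineurial glia in the brain but also close to half of the neuropil glia, roughly 15 extra cells per hemisphere. If the factor acts there, your sort would discard the cells you need. Both hairpins would give the same result either way, because they share the driver. The evidence for those proportions is thin, so begin with your own stock.

1. Combine moody-GAL4 with UAS-histone-RFP. Use the food, temperature and collection age of your knockdown, stain for Repo, and take stacks through whole hemispheres. Tally the ventral nerve cord on its own.
2. With RFP switched off, assign every Repo-positive nucleus by shape and location. Subperineurial glia sit at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil edge. You should find around 100 glia, about a third of them neuropil glia.
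3. Switch RFP on. Divide each subtype's red nuclei by its total to get coverage. Divide red subperineurial nuclei by all red nuclei to get specificity.
4. If neuropil labeling is substantial, describe the requirement as lying in moody-GAL4 cells, including subperineurial glia and some neuropil glia. Either or both could be responsible.
5. Repeat the knockdown with GAL80 protecting neuropil glia, or with drivers that separate the two populations. Verify these tools by the same counts.
6. Let that outcome choose the samples. If the defect persists with neuropil glia spared, sort subperineurial glia as planned. If neuropil knockdown reproduces it, include those cells. If the answer stays unclear, sequence the two populations separately, each with replicated controls.

Finally, test candidate signals by knockdown in the implicated cells as well as by rescue. A secreted protein can rescue from cells that never normally make it, so rescue alone will not identify its source.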